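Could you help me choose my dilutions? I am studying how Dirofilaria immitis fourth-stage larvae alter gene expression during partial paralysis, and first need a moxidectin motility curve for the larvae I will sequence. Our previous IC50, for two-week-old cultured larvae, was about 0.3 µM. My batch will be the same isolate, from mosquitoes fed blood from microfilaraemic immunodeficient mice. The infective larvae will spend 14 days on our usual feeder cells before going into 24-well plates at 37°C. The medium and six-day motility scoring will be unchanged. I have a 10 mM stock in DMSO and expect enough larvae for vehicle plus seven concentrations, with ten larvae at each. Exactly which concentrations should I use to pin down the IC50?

We have a previous IC50 of about 0.3 µM, so the natural choice is to centre the series there. Before settling on that, we should ask whether anything about this batch could move the curve out of range.

Could the mouse source matter? The mice supply only the microfilariae, which then develop through the mosquito and spend two weeks in culture. We still have the same isolate, so there is little reason to expect a large shift. Larvae that had grown to the fourth stage inside a host might respond differently, but ours will be cultured and of the same age as before.

Should we go much lower because moxidectin prevents infection at tiny exposures? Protection in an animal probably involves host responses and does not require visible paralysis in a dish, so our own motility value is the better guide. Protein binding and exposure time could change apparent potency, but the medium and six-day scoring are unchanged.

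Could we pin the value down better with twofold steps? With only ten larvae per concentration, neighbouring doses would be hard to distinguish, and a shallow curve might leave us without either plateau. Roughly threefold steps cover both ends, tolerate ordinary batch variation and still sample the partial paralysis we want for sequencing.

So we should use 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM, plus vehicle. We can prepare 0.01, 0.03, 0.1, 0.3, 1 and 3 mM solutions in DMSO, use the 10 mM stock for the top dose, and dilute each 1:1,000 into medium. Every well, including vehicle, then contains 1/1,000 × 100 = 0.1% DMSO. We would fit day-six motility, relative to vehicle, against log concentration.

We can expect an IC50 near 0.3 µM, probably between 0.1 and 1 µM. I am quite confident the series will bracket it, although ten larvae per dose may locate it only to within about twofold.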